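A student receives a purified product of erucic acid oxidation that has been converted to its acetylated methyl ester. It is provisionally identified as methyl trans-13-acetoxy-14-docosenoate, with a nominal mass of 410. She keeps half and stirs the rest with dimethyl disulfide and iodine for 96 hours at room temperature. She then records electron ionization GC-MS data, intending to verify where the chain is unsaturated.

The acetoxy group sits immediately beside the double bond, and this allylic arrangement makes substitution the main reaction.

**1. Which products should she look for?**

She should look first for two allylic mono(methylthio) isomers at 410 − 12 = 398. Acetate is replaced, a double bond remains, and sulfur ends up on carbon 13 or 15. These mostly trans thioethers should form a little over half the mixture. Tris(methylthio) compounds, at 398 + 94 = 492, reach only about a quarter. Searching for the simple adduct at 504 would miss both. The proportions have a narrow experimental basis and need rechecking if time, temperature or iodine loading changes.

**2. How should she assign the peaks?**

She first calculates the groups outside carbons 13 to 15, which weigh 213 on the ester side and 99 on the methyl side. Adding 86 gives m/z 299 and 185, one for each thioether. Adding 60 gives 273 and 159 for the tris compounds, whose stereoisomers may produce several peaks.

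She then inspects each peak scan by scan, calling it a mixture wherever isomers overlap. A small, earlier peak with the same spectrum is probably cis. Proton NMR in CDCl3 should show thioether signals near 5.17 and 5.40 ppm (olefinic, 15 Hz coupling), 2.99 (CH–S) and 1.97 (SMe).

**3. Does this prove the original position, and would the free alcohol behave differently?**

It does not, because the 15-acetoxy-13-ene would give the same pair. She must hydrogenate the reserved half over Adams' catalyst before any hydrolysis, acetylate, methylate and locate the oxygen by alpha cleavage. Finding it on carbon 13 fixes the alkene between 14 and 15.

The free alcohol would give mainly the normal bis(methylthio) adduct in one day. Hydrolysis in acetonitrile/HCl would destroy it, leaving mostly thioethers with some tris compounds and dienes.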